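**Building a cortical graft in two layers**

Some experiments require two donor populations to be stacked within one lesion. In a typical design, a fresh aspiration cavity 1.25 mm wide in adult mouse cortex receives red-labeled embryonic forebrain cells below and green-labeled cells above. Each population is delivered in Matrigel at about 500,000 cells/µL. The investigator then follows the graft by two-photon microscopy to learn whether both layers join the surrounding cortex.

Prepare both layers in one part Matrigel to four parts cold medium, and let the first set for 20-30 minutes before adding the second. At roughly 2 mg/mL, this falls short of the customary 3-4 mg/mL but gels adequately in a cell-packed cavity. Resist strengthening the foundation, because 1:2 and 1:3 favor irregular grafts with spaces at the host border. A 1:5 mix tends to yield less tissue, though possibly denser vessels. Evidence is sparse and differs among laboratories, so compare 1:3, 1:4 and 1:5 for fill and vascularity at two weeks.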